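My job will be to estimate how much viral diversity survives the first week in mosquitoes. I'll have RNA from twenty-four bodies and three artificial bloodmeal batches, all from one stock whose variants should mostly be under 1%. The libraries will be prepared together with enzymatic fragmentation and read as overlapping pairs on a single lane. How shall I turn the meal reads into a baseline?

Run-to-run variation is what people will ask about, but a single lane removes that concern.

I'm more interested in how few true differences I'll be seeking among so many correct bases. With those odds, a method that is seldom wrong can still produce a list that is largely wrong. In hybrid yeast, short stretches that seem to have lost one parent's markers can be spurious, probably from genotyping errors, and they pad the count of a rare event.

For me, the padding would be miscalled bases. Any that are peculiar to the meals would raise the starting diversity, and I'd blame their disappearance on the mosquitoes.

There is a known candidate, though the support is modest. Depending on the batch, viral RNA from blood can show an excess of low-frequency G>U, probably from oxidised guanine. That would precede fragmentation, so doing without acoustic shearing is no defence, and both mates would faithfully report the error.

I'll call samples individually at equal depth and tabulate all twelve substitutions in genome orientation, comparing each meal with the co-sequenced bodies. Similar spectra need no correction. If G>U stands out only in meals, I'll use an unaffected batch or sequence the stock. As a last resort, I'll drop G>U within the affected frequency range from every sample and flag those calls as uncertain.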